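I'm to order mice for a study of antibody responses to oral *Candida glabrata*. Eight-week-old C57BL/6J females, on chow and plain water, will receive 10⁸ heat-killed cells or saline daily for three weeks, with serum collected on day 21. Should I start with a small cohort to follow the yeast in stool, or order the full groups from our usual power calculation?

Three weeks of exposure in an undisturbed gut gives me pause, because introduced microbes don't reliably gain a foothold among residents. After one live dose, this yeast can last that long at about 10³ CFU/g in the cecum, or be gone within days. Labs disagree for unexplained reasons, so with that design I'd check carriage in our own untreated mice first.

But that risk arises when exposure depends on a population maintaining itself. These cells are dead. They can't establish in any facility, and each day's exposure comes from the syringe. Stool cultures couldn't tell me anything about the dose received.

I'll order the full groups at the calculated size, acclimate them, and leave them on plain water. Then I'll give the daily doses and collect serum on day 21 as scheduled.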